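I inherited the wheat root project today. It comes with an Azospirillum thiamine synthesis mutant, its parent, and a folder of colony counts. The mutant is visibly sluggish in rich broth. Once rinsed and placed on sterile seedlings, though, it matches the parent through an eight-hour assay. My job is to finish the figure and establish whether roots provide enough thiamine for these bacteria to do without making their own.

Before crediting the roots, I need to account for the thiamine already in the cells. Broth contains it, rinsing leaves the internal pool alone, and enzymes use the cofactor repeatedly. A starting content Q allows about log2(Q/Qmin) doublings, with Qmin being the minimum needed on roots. A sixteenfold surplus would give four doublings, which could span this whole assay.

It is tempting to take the sluggish broth growth as proof that the cells are empty. But they may need much less on a root, so preparing a depleted inoculum is my priority.

First I will see whether the mutant requires thiamine in defined medium. If it does, leaving it out will give me no usable culture. I will run a dilution series and pick a concentration that lowers the final yield while the cells remain viable.

Next I will grow both strains at that concentration and with ample thiamine, all in the same medium, so that I cannot mistake a medium effect for depletion. Each of the four inocula goes onto seedlings with and without added thiamine. That rescue dose needs its own titration and may be much higher.

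I will take my baseline after attachment and compute log2(final count/baseline count). Depleted cells might attach badly, which I will record separately. I will also sample over more generations, watching for a late plateau.

Failure confined to the depleted mutant, and reversed by thiamine, would point to stores having concealed a requirement. Without rescue, I would suspect starvation damage, poor delivery, or another role for a pathway intermediate. Comparing early and late pathway mutants would test the last of these. Sustained normal growth would make the step dispensable and justify investigating root supply.

This concern rests on growth evidence from another species and cofactor, so I am treating it as an explanation to exclude.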